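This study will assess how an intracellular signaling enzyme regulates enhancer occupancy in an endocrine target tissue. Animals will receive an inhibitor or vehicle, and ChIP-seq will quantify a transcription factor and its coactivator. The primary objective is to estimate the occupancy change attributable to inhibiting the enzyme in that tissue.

Occupancy after systemic dosing reflects both local inhibition and circulating hormones, which the drug may raise enough to multiply the response. Evidence for such rises is mixed, so we will check activating and suppressing hormones at harvest and across 0.5 to 24 hours.

We will calculate treated-to-vehicle normalized density for the drug, separately timed hormone injections, and a structurally distinct inhibitor verified to engage the enzyme without raising the upstream hormone. Changes common to both inhibitors will count as probably on-target. Changes restricted to hormone-elevating treatments will count as probably indirect, pending hormone blockade.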